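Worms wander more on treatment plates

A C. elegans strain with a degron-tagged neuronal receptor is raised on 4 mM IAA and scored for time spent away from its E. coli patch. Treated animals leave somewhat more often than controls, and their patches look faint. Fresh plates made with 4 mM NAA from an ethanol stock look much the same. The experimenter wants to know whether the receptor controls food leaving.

**Likely cause.** The worms may have less to eat. Exchanging one ethanol-dissolved acid for another is unlikely to help, as both can support poorer lawns than the water-dissolved salt K-NAA. Support for this is only qualitative, so check it directly.

**Check.** Seed plain, ethanol, free-acid, K-NAA and K-NAA-plus-ethanol plates alike, and examine them before worms go on. Match ethanol using stock percentage × final auxin concentration / stock concentration.

**Remedy.** Keep 250 mM aqueous K-NAA at 4°C, and add 4 mL per liter to agar near 50°C for 1 mM. Follow the tagged neurons at 0, 30, 60 and 120 minutes, expressing background-subtracted fluorescence relative to the untreated mean. Check untreated worms with and without TIR1 for basal loss. Increase the dose only if depletion falls short, and supply equal concentrated food if patches still differ.

**Before concluding.** Run the leaving assay on both K-NAA and IAA, with their solvent controls and untagged worms. Phenotypes can differ and neither auxin is dependably better, so a weak response on one does not rule out the receptor.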